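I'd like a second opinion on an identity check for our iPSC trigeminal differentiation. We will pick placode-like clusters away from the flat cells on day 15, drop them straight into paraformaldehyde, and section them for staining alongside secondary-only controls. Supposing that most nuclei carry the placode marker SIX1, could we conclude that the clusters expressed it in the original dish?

Taking developing cells away from their neighbours can change their identity, so it is fair to ask whether your sample represents the dish. Picked trigeminal placodes that go on growing lose CGRP, probably for lack of a signal from the flat cells. That is why cultures meant for CGRP release are dissociated whole with Accutase and replated at 200,000 cells/cm² on Matrigel with forskolin.

Such a change needs living cells and time apart, however, and your clusters go directly into fixative. They never develop in isolation, so their proteins reflect the dish they came from.

Yes, with clean controls you could conclude that those clusters expressed SIX1 on day 15. Pick, fix and section as planned, and report the fraction of positive nuclei within the clusters.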